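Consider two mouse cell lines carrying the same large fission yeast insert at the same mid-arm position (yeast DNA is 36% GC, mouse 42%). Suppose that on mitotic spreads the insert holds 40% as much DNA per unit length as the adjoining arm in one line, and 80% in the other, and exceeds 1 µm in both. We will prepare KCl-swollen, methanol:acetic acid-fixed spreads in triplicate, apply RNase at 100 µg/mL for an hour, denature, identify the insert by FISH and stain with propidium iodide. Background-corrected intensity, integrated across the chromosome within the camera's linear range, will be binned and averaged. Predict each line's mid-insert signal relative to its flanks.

I need red fluorescence per unit DNA to be similar in the insert and its flanks. Propidium intercalates with little base preference, and the compositions differ by only six percentage points. Even if binding were strictly proportional to GC content, the factor would be 36/42, or 0.86, giving about 0.34 and 0.69. The real bias should be much smaller, and the same insert would carry the same bias in both lines.

I also wonder about strandedness, because propidium reports duplex nucleic acid best. The GC difference lowers the melting temperature by roughly 2.5°C, which should matter little under conditions that denature both regions. Bound probe could restore some duplex in the insert, but probably covers only a modest share of fixed chromatin, whereas erasing the deficits would require 150% and 25% more signal. An hour of RNase at 100 µg/mL should leave little competing RNA.

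Could blur fill in the dip? Optical resolution is roughly 0.25 to 0.3 µm, while the insert's centre lies more than 0.5 µm from either boundary. Flanking light should therefore add only a few percentage points at most, provided the central bin stays clear of the edges. Integrating across the whole width captures DNA per unit length regardless of lateral spreading.

I predict a mid-insert signal of about 0.4 times the flanks in the first line and about 0.8 in the second. The profiles should show dips of roughly 60% and 20%, with softened edges.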